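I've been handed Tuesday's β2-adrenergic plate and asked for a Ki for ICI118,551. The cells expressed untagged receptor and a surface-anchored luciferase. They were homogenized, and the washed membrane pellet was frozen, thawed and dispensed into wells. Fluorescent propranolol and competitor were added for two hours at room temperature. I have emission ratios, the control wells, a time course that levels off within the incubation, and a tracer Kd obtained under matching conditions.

This receptor, this inverse agonist and two hours at room temperature make me pause. In living cells, that combination pushes BRET above the tracer-only level at low competitor concentrations, even with dominant-negative dynamin present. The suspected reason, still untested, is delivery of extra receptors to the surface. For intact cells I would want the incubation done on ice.

These wells contain washed membranes, though. There is no working trafficking pathway to deliver more receptors to the luciferase's neighborhood, so I can read changes in signal as changes in occupancy. Repeating the plate cold would just slow equilibration and require another Kd.

I'll analyze it as usual. First I'll subtract the tracer-free ratio and express everything as a percentage of tracer alone. I'll look over the points as I would for any curve, fit one-site competition, and check that the bottom agrees with the saturating-competitor wells. The time course supports equilibrium, so Ki = IC50/(1 + [tracer]/Kd) applies with the Kd I was given. I'll report it as a room-temperature affinity in membranes.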